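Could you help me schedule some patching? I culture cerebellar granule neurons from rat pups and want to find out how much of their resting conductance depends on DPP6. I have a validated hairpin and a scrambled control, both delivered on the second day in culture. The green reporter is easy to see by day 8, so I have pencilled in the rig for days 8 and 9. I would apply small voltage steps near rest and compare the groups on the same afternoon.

In mouse granule cultures, electrical properties settle only at about two weeks, when DPP6 knockdown changes conductance much more than at days 8–10. Same-afternoon controls correct for drift, but they cannot reveal an effect that has not developed. That timing rests on limited observations, and rats may differ, so pilot both groups around days 10, 14 and 18 from plating. Find when controls fire repetitively and their resting potential and input resistance stop trending, extending the pilot if necessary. Then book the rig for that window and interleave your groups within it.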